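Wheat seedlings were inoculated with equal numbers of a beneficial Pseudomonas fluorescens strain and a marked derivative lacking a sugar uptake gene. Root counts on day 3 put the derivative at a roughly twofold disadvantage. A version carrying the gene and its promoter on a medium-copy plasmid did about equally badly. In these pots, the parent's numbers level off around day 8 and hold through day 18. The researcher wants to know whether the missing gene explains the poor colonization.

**1. Do the counts show that returning the gene cannot repair the defect?**

No. They show only that rescue was undetectable during early growth. A plasmid can correct a small competitive defect long after that defect becomes measurable, even when the gene keeps its own promoter. Rescue may still be missing as the population levels off, yet look complete late in the plateau. This behavior is known from limited work on leaf effector mutants, and its mechanism is unsettled. Only a longer experiment will show whether it applies on roots.

**2. How should the experiment be repeated?**

Sow enough wheat for harvests on days 3, 8 and 18, and commit beforehand to day 18 as the deciding sample. Keep the present construct. Set up two 1:1 mixtures, mutant with parent and complemented mutant with parent. Sample both on every date, using at least three replicates in each of three experiments.

Concern about plasmid loss is a reason to patch recovered test colonies onto selective agar and measure retention. Shortening the experiment could hide the rescue. Include an empty-vector control to reveal effects of the backbone.

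**3. How should the new counts be judged?**

Divide each root sample's test-to-parent ratio by the inoculum ratio. Analyze the logarithm of this competitive index, and report confidence intervals. First confirm that the mutant is still impaired on the day being judged, because a defect that has faded cannot reveal rescue.

Then ask whether the complemented index significantly exceeds the mutant's. If it does not, no rescue is detectable. If it does, a value below 1 indicates partial rescue, while one indistinguishable from 1 fits full rescue, although a wide interval leaves that uncertain.

Should day 18 remain negative, compete the parent carrying the construct against the plain parent on roots and in rich medium to look for a cost, and consider a single chromosomal copy.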